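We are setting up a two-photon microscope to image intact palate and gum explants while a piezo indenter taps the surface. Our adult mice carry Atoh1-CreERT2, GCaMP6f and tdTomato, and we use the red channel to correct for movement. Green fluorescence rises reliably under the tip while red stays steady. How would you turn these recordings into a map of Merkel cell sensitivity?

Verify the cells before mapping them. Your red channel helps rule out movement, but both colors depend on the same driver, which can label largely non-Merkel cells in adult oral epithelium. Those cells can respond to compression, and optical sectioning does not establish their identity.

Fix the imaged explants and stain for GFP and the Merkel marker keratin 8 (K8). At each site, calculate specificity as double-positive cells over all GFP-positive cells, or use areas for confluent label. Support for this concern comes from little material, so keep your line if it scores well. If it does not, match the stain to your stacks and map only confirmed K8-positive responders as Merkel cells.

For future animals, choose VGLUT3-Cre and repeat that validation. It also labels some sensory neurons, so keep nerve endings out of your outlines. Measure (F − F0)/F0, with F0 as pre-tap fluorescence, in individual cell bodies roughly 9–12 µm across, taking only clustered cells in the gums. Then plot each accepted cell's threshold at its position.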